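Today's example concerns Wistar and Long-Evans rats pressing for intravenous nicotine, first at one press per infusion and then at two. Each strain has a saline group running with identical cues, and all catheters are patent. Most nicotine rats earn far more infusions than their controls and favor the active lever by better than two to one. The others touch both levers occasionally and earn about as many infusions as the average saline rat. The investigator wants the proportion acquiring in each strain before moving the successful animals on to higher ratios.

Can she classify them now? Think about when that would get her into trouble. While infusions are cheap, a rat can collect plenty of nicotine by pressing both levers, and it may show a preference only once the work increases. Discarding such rats penalizes whichever strain is slower to discriminate. If she had any, she would carry them forward and credit those that later reached two to one.

Now look at what her unsuccessful rats earn. It matches saline. Nobody in this group is taking substantial drug while failing only on lever choice, so the ordinary classification is right.

She scores rolling three-session windows for two things: active presses averaging at least double inactive presses, and mean infusions above the upper 95% confidence limit of that strain's saline mean. The limit is mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Rats meeting both go forward, and the rest are non-acquirers. She then reports the proportions at each training ratio and compares the strains, for instance with Fisher's exact test.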